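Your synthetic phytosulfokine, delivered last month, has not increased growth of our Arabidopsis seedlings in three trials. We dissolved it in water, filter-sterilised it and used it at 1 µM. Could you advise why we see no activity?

Your preparation sounds appropriate. The likeliest explanation is that wild-type seedlings make enough phytosulfokine that adding more has little effect. We suggest checking the following, in order:

- For a more sensitive assay, grow sulfation-deficient tpst-1 seedlings beside wild type on vertical plates with 0, 10, 100 and 1,000 nM peptide. Measure at least 20 primary roots per treatment after seven days.
- To limit losses, use a low-binding filter, add peptide to medium cooled to about 50 °C, and store single-use aliquots at −20 °C.
- Confirm that your certificate of analysis specifies the disulfated form, as unsulfated peptide is barely active.

If tpst-1 roots lengthen, the peptide is active. If they do not respond to fresh stock, please send us the lot number so we can investigate the batch.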